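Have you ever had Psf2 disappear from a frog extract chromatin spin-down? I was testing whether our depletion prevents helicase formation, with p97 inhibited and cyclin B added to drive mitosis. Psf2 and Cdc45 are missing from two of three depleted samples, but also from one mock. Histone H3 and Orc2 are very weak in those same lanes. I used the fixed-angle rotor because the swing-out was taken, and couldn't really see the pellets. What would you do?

You most likely lost the pellets. H3 and Orc2 don't need CMG to bind chromatin, and although mitosis can reduce Orc2, it wouldn't remove H3. A fixed-angle rotor smears chromatin up the wall, where it's easily aspirated. Those lanes can't tell you about the depletion, so I'd repeat it.

1. Use the swing-out with your usual sucrose cushion and spin, leaving 20 to 30 µl behind when aspirating. If you're stuck with the fixed-angle, point the hinges outward, aspirate from the opposite side and rinse the outer wall with sample buffer.
2. Mix sperm into each extract before splitting, since uneven input is the next likeliest cause. Check an aliquot with Hoechst before spinning. Similar numbers of nuclei followed by uneven H3 confirms a recovery problem.
3. Take an S phase sample at about 45 to 60 minutes, before cyclin B, as this tests assembly more directly. Include a geminin control for background.
4. Compare Psf2 and Cdc45 only where H3 recovery is similar, and blot for an MCM to check licensing. If they drop specifically after depletion, confirm by add-back.

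Meanwhile, look at your third depleted sample. If H3, Psf2 and Cdc45 all match the good mocks, CMG probably still formed, so check depletion efficiency first.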